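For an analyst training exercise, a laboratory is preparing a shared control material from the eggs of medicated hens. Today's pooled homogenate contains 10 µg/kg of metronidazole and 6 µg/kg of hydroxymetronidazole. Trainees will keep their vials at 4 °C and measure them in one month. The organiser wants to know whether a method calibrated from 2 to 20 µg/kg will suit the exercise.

The usual approach is to bracket today's concentrations, but that assumes the residues survive refrigeration, and much of each does not.

The instrument measures analyte relative to an internal standard added at extraction. That ratio compensates for subsequent losses only. The result therefore reflects C = C₀ × f, where C₀ is the starting concentration and f is the fraction surviving storage.

For a month at 4 °C, plan with f = 0.40 for metronidazole and 0.25 for hydroxymetronidazole. The vials would then hold about 4 and 1.5 µg/kg, putting the metabolite below the lowest calibrator.

Since C must comfortably exceed the quantification limit, either f must rise or the limit must fall. Freezing single-use vials today at −20 °C keeps f near 1 for the month, so the existing method works. Otherwise, concentrate the extracts and validate matrix-matched calibration from, say, 0.5 to 20 µg/kg.

The refrigerated fractions are too uncertain for assigning or correcting values. Before the exercise, assay stored replicates against fresh standards and calculate f = stored result ÷ initial result.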